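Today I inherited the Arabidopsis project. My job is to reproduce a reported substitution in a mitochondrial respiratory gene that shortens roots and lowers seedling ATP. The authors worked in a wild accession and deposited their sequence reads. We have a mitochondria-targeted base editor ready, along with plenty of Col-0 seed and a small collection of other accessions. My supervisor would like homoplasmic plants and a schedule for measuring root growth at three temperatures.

A reported mitochondrial phenotype comes from one mutation in one inherited cytoplasm, with whatever other variants that cytoplasm held. If I edit Col-0 and read only the target gene, I reproduce the mutation but perhaps not the conditions that made it harmful. Flies show how much this can matter. Their CoI T300I mutation is lethal in the heat with leucine at CoIII 109, while the common proline rescues it. Neither variant troubles a fly alone, so picking vigorous plants would tell me nothing.

My first and most important task is therefore to compare all mitochondrial coding sequences in our accessions with the authors' reads. I'll sequence plants from our own packets. I'll use their maternal lineage if I can get it, or else the closest match carrying any known required variant.

That line must be the seed parent in every cross, because pollen won't deliver the missing mitochondria afterwards. The editor can come in by transformation or through pollen.

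Once I have edited plants, I'll confirm the target, the background variants and homoplasmy. I'll keep the unedited donor as my control and backcross both to one pollen parent. Then I'll grow a few pilot plates before scheduling three temperatures. If the roots look normal, I'll recheck the mitochondrial differences, save that line for comparison, and remake from a better match.

What if rescue keeps following the seed parent after backcrossing? Fly workers can mix two mitochondrial genomes, cut each at a different site to select recombinants, and narrow down the segment that rescued mutants share. I can't assume that transfers to plants. I would list candidate differences, rule out leftover unedited genomes, and repeat the edit in an accession naturally carrying the candidate.

I know of no such partner for our allele. One fly pair says little about frequency, and nuclear modifiers are possible too, so I'll promise no effect size until the comparison and pilot are done.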